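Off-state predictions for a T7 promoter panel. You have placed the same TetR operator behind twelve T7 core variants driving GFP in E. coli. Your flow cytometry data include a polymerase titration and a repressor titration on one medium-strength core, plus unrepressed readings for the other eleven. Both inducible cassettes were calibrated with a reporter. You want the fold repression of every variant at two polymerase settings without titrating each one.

A fully repressed T7 promoter still leaks in proportion to its drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. Tenfold more drive gives roughly tenfold more leak, regardless of extra repressor. Assuming a common floor therefore overstates fold repression for strong cores. With R as repressor level, fit:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx

1. Read every construct without polymerase. Redesign any with host promoter activity, or add that activity to its background β.
2. Fit β, maximum α, K_A and m to the polymerase titration, leaving m free.
3. Fit K_R and n to the repression transition. Calculate δ = (floor − β)/x from the plateau, confirming that TetR is still rising there.
4. Obtain the other K_A values from unrepressed output at subsaturating polymerase.
5. Predict each variant, keeping K_R, n and δ unless the operator arrangement changes.

Check a very different core and both polymerase settings under saturating TetR. Floor minus β against x should follow one line through the origin.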